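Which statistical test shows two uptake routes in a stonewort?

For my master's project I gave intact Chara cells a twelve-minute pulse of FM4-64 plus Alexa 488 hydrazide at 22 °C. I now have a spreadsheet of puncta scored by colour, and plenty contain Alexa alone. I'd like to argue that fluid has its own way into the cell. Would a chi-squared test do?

Best answer: No test on those counts can establish that. Your dyes may penetrate the wall at different speeds, leaving early vesicles with one colour even if there is only one route. Give both together for 45 minutes on ice, where uptake stops but diffusion continues. Rinse cold, warm for about 40 minutes, and score the fraction of Alexa puncta carrying FM4-64. Repeat your original pulse with that same chase. If the mismatch mostly vanishes after cold loading, staining or detection probably caused it, although the wall's role is still unproven.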